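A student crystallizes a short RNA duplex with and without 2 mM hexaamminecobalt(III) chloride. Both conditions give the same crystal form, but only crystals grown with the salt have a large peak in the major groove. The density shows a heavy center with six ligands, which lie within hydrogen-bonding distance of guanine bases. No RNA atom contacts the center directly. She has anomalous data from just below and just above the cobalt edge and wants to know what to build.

**1. The cobalt arrived with six ammine ligands, and the RNA touches only that shell. Why does this matter?**

Hexaamminecobalt(III) exchanges its ligands extremely slowly, so it binds as an intact unit. A stray metal cannot replace the cobalt inside it under crystallization conditions.

**2. When would checking only the added metal's edge be inadequate?**

It is inadequate when a weakly binding ion such as Mn²⁺ is coordinated directly by histidines and carboxylates. Zinc from reagents, labware or the protein generally binds those ligands more tightly and can dominate even a site that needs the added salt. Such sites require data across the edges of zinc and any other metal seen by fluorescence. This groove holds a preformed complex through hydrogen bonds, so that competition does not arise.

**3. How should she finish?**

She should calculate both anomalous difference maps with common phases and resolution, and confirm that the peak rises across the cobalt edge relative to ordered phosphorus atoms. She can then build hexaamminecobalt(III), restrain its geometry and refine one occupancy for the group.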